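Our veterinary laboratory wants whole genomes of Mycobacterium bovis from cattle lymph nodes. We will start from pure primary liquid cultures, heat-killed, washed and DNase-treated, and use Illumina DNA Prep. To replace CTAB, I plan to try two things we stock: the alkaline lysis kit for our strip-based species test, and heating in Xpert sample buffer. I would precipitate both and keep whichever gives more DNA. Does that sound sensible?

Yield would mislead you. With M. tuberculosis cultures, Xpert buffer extracts fail library preparation even when DNA is plentiful, after either precipitation or CTAB purification. Nobody knows why. Drop that arm.

If your alkaline kit is GenoLyse, keep it. With clean-up, it maps about as well as CTAB. That rests on limited evidence from M. tuberculosis, so your bovine isolates need their own check.

Split a few cultures, one of them sparse, between GenoLyse and CTAB. For GenoLyse, use cells from 5 mL, and lengthen the 95°C incubation to 10 minutes. Precipitate the cleared lysate with sodium acetate and cold ethanol, wash, dry and redissolve it, then clean with an equal volume of AMPure XP beads.

Next, run a PCR for a 615 bp piece of pncA. A missing band means troubleshooting or changing method. A band only earns the extract a place on the sequencer, since DNA can amplify and still map poorly. Make libraries with 10 cycles, and retire CTAB only if the mapped fraction and depth per read hold up.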